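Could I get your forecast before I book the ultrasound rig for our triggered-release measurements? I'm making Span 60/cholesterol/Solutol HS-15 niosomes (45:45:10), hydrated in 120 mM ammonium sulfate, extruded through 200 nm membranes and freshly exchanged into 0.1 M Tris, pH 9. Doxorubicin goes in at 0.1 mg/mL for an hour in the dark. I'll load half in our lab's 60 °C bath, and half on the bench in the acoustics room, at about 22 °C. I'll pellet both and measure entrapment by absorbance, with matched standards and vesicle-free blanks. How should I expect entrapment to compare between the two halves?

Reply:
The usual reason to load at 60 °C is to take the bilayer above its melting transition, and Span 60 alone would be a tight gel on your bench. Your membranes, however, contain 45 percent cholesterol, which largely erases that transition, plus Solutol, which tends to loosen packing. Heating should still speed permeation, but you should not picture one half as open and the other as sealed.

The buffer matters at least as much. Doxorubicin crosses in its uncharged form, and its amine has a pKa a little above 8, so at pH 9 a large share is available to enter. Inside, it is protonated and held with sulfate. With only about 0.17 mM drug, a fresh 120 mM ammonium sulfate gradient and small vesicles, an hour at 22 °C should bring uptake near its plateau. Faster entry then offers the heated half little, and the question becomes which half keeps its gradient for the hour. Heat also speeds the passage of other solutes. You have 100 mM Tris outside, much of it neutral base, and any that enters consumes the acidity that holds the drug in. Warm vesicles therefore risk running down their gradient and releasing what they took up, while warm alkali also degrades doxorubicin faster.

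I expect higher entrapment in the 22 °C half, most likely because its gradient lasts better. I can't work out the size of the gap without knowing how leaky these membranes become, but your planned comparison will show it. Book the rig and plan on loading at room temperature in the pH 9 Tris.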